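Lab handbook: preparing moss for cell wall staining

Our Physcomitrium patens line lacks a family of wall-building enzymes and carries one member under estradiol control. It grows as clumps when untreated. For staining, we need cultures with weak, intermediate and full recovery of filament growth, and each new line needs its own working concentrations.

1. Plate on 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM β-estradiol, because XVE/LexA rescue can finish below 1 nM, with one doubling changing development.
2. Include 5 nM and 1 µM before declaring a plateau or failure, since some lines need far more inducer.
3. If 1 µM adds expression or recovery, titrate between 1 nM and 1 µM to find the remaining stages.
4. Choose concentrations by morphology. RT-qPCR may not separate low doses, and expression may level off below the wild-type family total.
5. Recentre with twofold steps where needed, because the low range rests on one construct.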